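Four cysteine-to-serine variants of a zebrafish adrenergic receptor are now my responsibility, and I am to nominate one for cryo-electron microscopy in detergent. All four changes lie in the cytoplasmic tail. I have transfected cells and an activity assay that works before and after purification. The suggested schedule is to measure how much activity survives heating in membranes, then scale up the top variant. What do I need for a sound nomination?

A quick membrane ranking could promote a fragile variant and bury a good one. Human CB2 does this in Façade-TEG with cholesteryl hemisuccinate: its palmitoylation-site serine mutant seems fine in membranes but is very unstable purified, while a neighboring mutant, worse in membranes, ends up near wild type.

I can't assume my fish receptor does likewise, but the grids will receive protein in detergent. I'll purify all four and wild type into that detergent, heat them, ice timed aliquots, and nominate the variant retaining the greatest share of its initial activity.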